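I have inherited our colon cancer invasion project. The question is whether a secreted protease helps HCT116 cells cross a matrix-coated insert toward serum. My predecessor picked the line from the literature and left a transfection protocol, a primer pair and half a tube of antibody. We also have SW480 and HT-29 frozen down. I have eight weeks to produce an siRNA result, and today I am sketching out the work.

Nothing I have been left tells me how much protease HCT116 makes. A knockdown figure wouldn't either, because a barely detectable control still gets plotted as one. If the gene is silent, I could spend eight weeks chasing an siRNA's side effects. So abundance decides whether I start.

Today I'll gather supplementary RNA-seq tables for all three lines, several apiece, from groups with no interest in this protease. I want only untreated or vehicle samples, and I'll mark any whose handling or identity looks uncertain. For each I need parts per million, which is 1,000,000 × protease / protein-coding total, with TBP alongside as a modestly expressed yardstick. If TBP is barely seen, I can't interpret a zero. With counts, FPKM and TPM mixed together, only orders of magnitude matter.

What would change my mind? If HCT116 repeatedly comes in below about one, I'll replan immediately. That agreement would count for more than the paper, though it wouldn't disprove it. Their stock may differ, and a scarce message can still function.

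Then I'll thaw all three. Serum or matrix might induce the gene, so I'll include assay conditions, where convincing expression would overrule the tables. I must check that the primers span an intron, and run positive, no-template and no-reverse-transcriptase wells. I'll record raw Cts and 2^−(Ct protease − Ct TBP). Roughly, the mid-thirties or a gap of five or more cycles behind TBP would worry me. The inherited antibody must distinguish positive from negative lysates before I believe its band.

The siRNAs go into whichever line clearly expresses the protease. Failing that, I could overexpress it against empty vector, accepting that this asks whether it can promote invasion and cannot show that it is normally required.

Before reporting a knockdown phenotype, I'll want the protein depleted, independent siRNAs agreeing, and invasion restored by an siRNA-resistant version.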